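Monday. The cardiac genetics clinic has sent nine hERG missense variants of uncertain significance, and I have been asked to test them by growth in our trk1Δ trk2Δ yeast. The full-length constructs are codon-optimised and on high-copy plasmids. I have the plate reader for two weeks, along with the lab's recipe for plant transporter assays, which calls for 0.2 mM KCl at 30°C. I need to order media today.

I should budget for about 7.5 mM KCl and spend the first week locating the host's growth threshold. The plant recipe assumes efficient uptake. hERG trims the potassium requirement only a little, presumably because it rarely opens at yeast voltages, so 0.2 mM would make nine harmless variants look like nine dead ones.

I will run unmutated hERG beside empty vector at 0, 1, 2, 5, 7.5, 10, 15, 20, 30 and 100 mM. I must use the real assay base, since ammonium, pH and stray potassium move the threshold. Cells will come from 100 mM precultures, well washed, into inducing medium at OD 0.05 and pH 6.0, with no potassium in the buffer. They get five days at room temperature, as 30°C needs separate verification.

From the slopes of ln(blank-corrected OD), I will pick the widest repeatable gap that leaves empty vector almost still. I expect 5–10 mM, but other groups' experience varies, so my controls must confirm it.

Week two is for the variants, both controls and a known inactive allele, at that concentration and at 100 mM.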